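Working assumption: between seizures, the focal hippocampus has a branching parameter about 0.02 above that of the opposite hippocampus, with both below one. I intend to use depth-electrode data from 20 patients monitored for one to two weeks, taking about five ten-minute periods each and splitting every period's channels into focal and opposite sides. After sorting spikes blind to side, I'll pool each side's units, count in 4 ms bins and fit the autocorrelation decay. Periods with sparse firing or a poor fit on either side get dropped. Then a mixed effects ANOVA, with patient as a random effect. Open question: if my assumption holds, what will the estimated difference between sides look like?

Your signal first loses most of its neurons at the electrode, then more spikes during sorting, probably unequally if the focal side is sclerotic. That would badly bias a one-step regression. However, subsampling mainly scales the autocorrelation's amplitude and preserves its decay, so a fit across nonzero lags with a free amplitude should tolerate it. Binning also preserves the contrast: illustrative values of 0.96 and 0.98 give decay times of about 100 and 200 ms, well above 4 ms and far below ten minutes.

Sleep, time of day and medication change over the monitoring stay, and could matter if the sides were sampled at different times. You take both from each period, though, so shared effects largely cancel.

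Finally, exclusions leave some data behind. Dropping whole periods preserves the pairing, and erasing the effect would require preferential loss of the periods carrying it. Nothing here suggests that, so the likely cost is precision, with the conclusion applying to adequately active recordings.

If your assumption holds, you should estimate a focal-minus-opposite difference of about +0.02, with both sides below one. Individual periods will scatter and some will reverse. Keep the pairing in the model by nesting period within patient, and let the side effect vary by patient.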